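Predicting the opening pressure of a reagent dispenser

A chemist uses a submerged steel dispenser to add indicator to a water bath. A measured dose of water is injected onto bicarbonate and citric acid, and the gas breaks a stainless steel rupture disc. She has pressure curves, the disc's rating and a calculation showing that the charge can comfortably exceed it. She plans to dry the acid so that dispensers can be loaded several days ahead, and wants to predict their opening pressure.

A recorded burst pressure is the strength of the outlet at the moment when the internal pressure catches up with it. Whether reaction speed matters therefore depends on whether that strength changes during the wait.

First, describe the pressure. After a lag L, approximate its rise by a straight line of slope r, so that P(t) = r(t − L).

Second, describe the outlet. Let it start with strength S and lose strength at a rate k during immersion, so that it withstands S − kt. These straight lines are only a simple model, but they show the direction of the effect.

Third, set the two expressions equal. The burst time is t = (S + rL)/(r + k), and substitution gives a burst pressure of r(S − kL)/(r + k), provided that the outlet outlasts the lag.

Fourth, ask whether k is appreciable. For wetted gelatin, it appears to be. In a lacquered capsule that admits little water, drying the acid slows pressurization, and the formula shows that a longer lag or smaller slope then gives a weaker burst. That is the case in which one should dry the assembly air instead, or shield the outlet.

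Fifth, put in this dispenser's properties. Its disc is stainless steel, which does not soften in a water bath, so k is effectively zero. The burst pressure reduces to rS/r = S. Both lag and slope have dropped out, and they affect only the opening time, L + S/r. The injected water also makes the acid's own water unnecessary.

She should therefore proceed as planned. She dries the acid, weighs out the same number of moles as before, loads and seals the dispensers in dry air, and predicts opening at the disc's rated pressure for the bath temperature, within its stated tolerance. Firing a few stored units provides the usual confirmation that the charge still delivers enough gas.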